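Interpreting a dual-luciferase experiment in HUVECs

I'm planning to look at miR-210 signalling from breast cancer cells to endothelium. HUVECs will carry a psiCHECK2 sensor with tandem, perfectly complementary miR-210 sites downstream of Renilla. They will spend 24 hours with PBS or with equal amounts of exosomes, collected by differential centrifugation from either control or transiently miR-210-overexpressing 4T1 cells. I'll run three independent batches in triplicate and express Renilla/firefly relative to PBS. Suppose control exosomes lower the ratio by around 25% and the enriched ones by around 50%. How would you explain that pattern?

Perfectly complementary sites let miR-210-loaded Argonaute cleave the Renilla transcript, so a falling ratio is what I would expect from added miR-210 activity. Control 4T1 cells make their own miR-210, so their exosomes need not behave like PBS.

I first wonder whether exosomes could lower the ratio nonspecifically. Firefly sits on the same plasmid, which largely corrects for transfection, cell number and general changes in expression. The two enzymes have different promoters, so the correction is imperfect, and such an effect could contribute to the 25% fall against PBS. To explain the further drop, though, equal amounts of exosomes from the same cell line would have to differ enough to lower Renilla selectively by another third. That is much less likely than the sensor responding to the miRNA deliberately enriched in one preparation. A sensor with mutated sites would show how much of the smaller effect is sequence specific.

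I also consider what else the centrifuge collects. If the overexpression uses a lipid-delivered mimic, leftover complexes could pellet with the exosomes and silence the sensor. This would matter if the transfection medium were harvested, but washing the donors and collecting in fresh medium should reduce it considerably. Nothing here points to carryover, and it could not explain the activity of control exosomes, although differential centrifugation alone cannot prove which particle carries the RNA.

I would explain the pattern as graded delivery of functional miR-210 to the HUVECs. Control exosomes most likely supply endogenous miR-210 and leave about 75% of the signal, while enriched exosomes supply more and leave about 50%. The enriched-versus-control comparison is the stronger evidence. I would not infer that twice as much miRNA arrived, because repression is not linear with dose, or that natural targets would be repressed as strongly as this sensitive reporter.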